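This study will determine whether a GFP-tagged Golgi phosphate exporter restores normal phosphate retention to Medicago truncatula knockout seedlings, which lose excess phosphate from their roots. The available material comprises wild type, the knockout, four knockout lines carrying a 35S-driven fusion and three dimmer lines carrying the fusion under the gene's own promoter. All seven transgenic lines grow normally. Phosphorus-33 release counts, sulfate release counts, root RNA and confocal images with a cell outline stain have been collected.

Excess tracer can reach the medium by two likely routes. Phosphate left in the Golgi is secreted when the exporter is missing, while surplus exporter may reach the plasma membrane and release phosphate directly. The two effects can be similar in size, so pooling all transgenic lines could conceal a functional fusion.

**Primary analysis.** Complementation will be judged only in the three native-promoter lines, after their transcript levels have been compared with wild type. The outcome is medium counts / (medium counts + tissue counts). We will declare rescue if at least two lines with near-normal expression fall below the knockout and into the wild-type range.

**Secondary analysis.** The 35S lines will be analyzed as a gain-of-function experiment. Neither normal growth nor predominantly Golgi fluorescence qualifies them for the primary analysis. We will check sulfate release for general leakage and examine cell outlines for faint GFP at matched settings.

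**Interpretation.** Phosphate-specific loss with surface signal will be reported as suggesting active, partly misplaced protein. This design does not measure transport at the plasma membrane directly.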